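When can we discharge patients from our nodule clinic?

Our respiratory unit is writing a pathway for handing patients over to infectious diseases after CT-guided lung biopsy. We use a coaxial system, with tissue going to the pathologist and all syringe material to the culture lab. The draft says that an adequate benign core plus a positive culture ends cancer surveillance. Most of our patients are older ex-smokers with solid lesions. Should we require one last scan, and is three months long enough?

Best answer: One early scan cannot make that rule safe. An adequate core may contain only the inflammation next to a tumor, and a few percent of cancers cultured for suspected infection really are infected too.

Your best opportunity comes on biopsy day, when you currently give away material that could reveal those tumors. Once the cores are out, apply suction to the introducer with a 10 mL syringe before removing it. Send the culture lab what it needs, unfixed, and send the rest in formalin for a cell block. Make this automatic, since the fluid will be gone by the time the benign report arrives. A block cannot replace cores, as it misses more overall, but the pair may leave only about half as many cancers undetected. Cancer in either specimen should trigger an oncology referral.

If both are negative, treat the infection, but rebiopsy anything still suspicious and follow persistent solid lesions for about two years. The benefit is not well established across hospitals, so audit the proportion of your eventual cancers that only the block detected.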